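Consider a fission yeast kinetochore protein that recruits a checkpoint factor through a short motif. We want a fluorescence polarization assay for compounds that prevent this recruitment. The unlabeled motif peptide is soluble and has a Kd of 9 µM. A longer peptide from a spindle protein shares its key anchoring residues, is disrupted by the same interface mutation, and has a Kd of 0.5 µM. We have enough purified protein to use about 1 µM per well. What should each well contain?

Most people would label the checkpoint peptide. To see why that disappoints, note that free tracer tumbles quickly and bound tracer slowly. If brightness is unchanged, anisotropy rises linearly with the bound fraction f.

For total protein P and total tracer L, free protein is P − fL. Mass action gives Kd = (P − fL)(1 − f)/f, so

P = Kd × f/(1 − f) + fL.

With scarce tracer, f is approximately P/(P + Kd). Our 1 µM protein would bind just a tenth of the checkpoint peptide. More protein would make inhibitors look weaker, and the dye might make the peptide insoluble anyway.

Nothing in this equation requires the tracer to be our peptide of interest. Therefore, label the spindle peptide, check its solubility, and remeasure Kd. If that holds, half binding of 0.1 µM tracer needs 0.55 µM protein.

Any competitor lowers free protein and hence f. Titrate unlabeled checkpoint peptide to about 180 µM, require a sigmoidal fall toward free-tracer anisotropy, and fit both equilibria together. Confirm compound hits against the checkpoint factor itself.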